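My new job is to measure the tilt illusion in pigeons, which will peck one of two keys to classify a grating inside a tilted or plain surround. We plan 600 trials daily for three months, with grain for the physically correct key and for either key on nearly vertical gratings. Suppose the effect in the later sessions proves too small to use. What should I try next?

Before strengthening the surround, I should consider that this is prolonged practice under a rule that counts the effect of interest as error. Animals adjust their choices to recover lost food, and a consistent error is easy to adjust for.

Free grain near vertical does not remove the incentive. On the scored gratings, each surround still makes one kind of mistake commoner, so a bird profits from favouring the other key whenever that surround appears. I could wrongly decide that pigeons barely see the illusion, and a stronger surround might just get cancelled too. For pigeons this is only a suspicion. A decline across sessions would support it, especially if birds paid differently held steady.

So I would next change the payment, using fresh birds, since an acquired correction would pass for perception. They would first reach unbiased performance with plain surrounds, which would stay interleaved as my zero. I would estimate each tilted surround's perceptual shift trial by trial, alongside a single key preference common to all surrounds, taking priors from the first birds' earliest sessions. The orientation dividing the two rewarded answers would sit at that surround's estimated shift, with key preference omitted so that it still costs grain.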